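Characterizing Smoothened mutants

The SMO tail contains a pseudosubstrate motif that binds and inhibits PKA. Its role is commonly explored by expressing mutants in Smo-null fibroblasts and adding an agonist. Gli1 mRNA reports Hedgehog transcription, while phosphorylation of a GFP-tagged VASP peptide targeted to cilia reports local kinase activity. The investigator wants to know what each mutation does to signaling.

Make a separate prediction and a separate measurement for each readout. It seems natural that a transcriptionally dead mutant would leave phospho-VASP high, yet W622A/R632A/R633A (WRR) can lower it without inducing Gli1. The appropriate control for impaired suppression is A635S. It also fails to induce Gli1, and PKA is thought to phosphorylate and then release it. Its signal need not reach that of null cells.

Run each mutant beside null, wild-type and A635S cells, matching ciliary SMO among the constructs because excess protein could conceal a partial defect. Apply SAG (100 nM, 24 hours), followed by forskolin (initially 100 nM, 15 minutes). Subtract local background in both channels, divide ciliary phospho-VASP by GFP, and compare biological replicate means. Assay Gli1 in parallel cultures.

A low ratio establishes neither normal PKA binding nor pathway activation. WRR might retain inhibitory activity, have a defect the reporter misses, or disrupt another step. These expectations rest on limited work with tagged SMO, and findings elsewhere are mixed, so confirm them in your own system.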